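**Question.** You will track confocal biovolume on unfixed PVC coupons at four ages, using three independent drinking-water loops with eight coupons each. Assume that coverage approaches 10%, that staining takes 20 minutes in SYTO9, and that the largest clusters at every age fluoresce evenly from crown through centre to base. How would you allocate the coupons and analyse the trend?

**Model answer.** The signal relies on a reagent entering dense material. Incomplete entry would lower all replicates alike, so replication could not correct it. A transporter's inhibitor can likewise seem weak in certain artificial membranes, possibly because it penetrates them poorly.

In pipe biofilms, even sparse ones, clusters stained only at the surface can hold biovolume flat while cells rise four- to tenfold. That requires dark interiors, however, and these clusters are bright throughout.

Ordinary voxel counting is therefore appropriate. Sample two coupons per loop at each age and image random fields. Multiply foreground voxels by voxel volume and divide by imaged area. Average within coupons and then within loops, and analyse biovolume against age with the three loops as replicates.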